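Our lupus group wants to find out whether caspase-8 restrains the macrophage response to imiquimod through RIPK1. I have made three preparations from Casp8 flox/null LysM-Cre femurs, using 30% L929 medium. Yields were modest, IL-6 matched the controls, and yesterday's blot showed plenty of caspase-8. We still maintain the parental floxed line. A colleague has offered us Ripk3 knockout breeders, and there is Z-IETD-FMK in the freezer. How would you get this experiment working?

I would remake the cells from **Casp8 flox/flox LysM-Cre marrow in 100 ng/mL recombinant M-CSF**, which can work with necroptosis signaling intact.

Your IL-6 result says little, because the cells still have caspase-8. In flox/null marrow, a single recombination may remove the protein while progenitors still require it, so you harvest the descendants of those Cre missed. A second floxed allele may buy time to mature. This mechanism and the high dose both lack direct testing, and experience differs among labs, so treat your first preparation as a pilot.

1. Return to the parental line and breed donors without the null allele. Use their Cre-negative flox/flox siblings as controls.
2. Replace the variable L929 supplement with the recombinant M-CSF, in DMEM with 10% fetal calf serum, 2 mM glutamine, 1 mM pyruvate and antibiotics. Keep the full dose unless a lower one proves equal in yield and deletion.
3. Count on day 6 and seed 1.75 million cells per well in six-well plates. Set some aside for macrophage markers, excision PCR and another blot. Healthy appearance does not establish deletion.
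4. The next day, apply 5 µg/mL imiquimod with either vehicle or 30 µM necrostatin-1, keeping unstimulated wells too.
5. Assay cytokines and LDH at 3, 6 and 12 hours, since background death runs higher after deletion. Look for increased IL-6 and TNF that necrostatin-1 reduces, along with decreased IL-10 and IL-12/23p40.

Hold off on the Ripk3 breeders. Removing RIPK3, like keeping necrostatin-1 in every dish, dampens much of the effect you are after and could give you another negative result. A Ripk3- or Mlkl-deficient background, with matching controls, is the fallback if the pilot fails. Z-IETD-FMK is a poor shortcut because it does not reproduce the gene expression changes of deletion.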